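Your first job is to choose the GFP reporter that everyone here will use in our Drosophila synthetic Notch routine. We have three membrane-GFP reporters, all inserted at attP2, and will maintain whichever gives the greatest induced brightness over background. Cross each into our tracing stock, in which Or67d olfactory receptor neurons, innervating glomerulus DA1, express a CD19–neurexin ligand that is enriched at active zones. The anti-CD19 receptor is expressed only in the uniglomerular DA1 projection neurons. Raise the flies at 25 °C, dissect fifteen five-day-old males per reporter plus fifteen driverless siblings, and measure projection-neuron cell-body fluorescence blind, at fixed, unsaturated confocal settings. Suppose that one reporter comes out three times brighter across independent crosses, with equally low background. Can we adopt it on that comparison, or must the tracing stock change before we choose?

I am choosing among reporters, so a flaw in the tracing stock matters only if it could change their order. All three sit at attP2 and meet the same ligand, receptor, temperature and age, which removes the obvious alternative explanations. Blind, unsaturated measurements across independent crosses make a threefold artefact of imaging or sampling unlikely.

Could the winner simply amplify ligand-independent receptor cleavage? Siblings lacking the ligand driver retain the receptor and reporter, so that leak would appear in them, and their background is equally low. Could the ligand act outside synapses? Enrichment at active zones does not exclude that, and with the receptor confined to known DA1 partners I could never see false labelling of other neurons. That would undermine a claim that the method detects only synapses. But I am making no such claim, and the reporter responds to the same released transcription factor wherever the contact occurred. Broadening receptor expression would add other cells without improving this ranking.

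If everyone adopted the winner and later found it disappointing, what would I have taken for granted? Most likely that bright cell bodies represent useful signal, since a membrane GFP could accumulate there and label fine processes poorly. Yet the stated criterion is induced brightness over background, cell bodies are where I can attribute it cleanly to individual projection neurons, and nothing given suggests a trafficking defect. A weaker connection might also give a smaller advantage than threefold, but I have no particular reason to expect the order to reverse. A strong, known connection is a sensible place to compare reporters.

None of this gives me a reason to rebuild the stock. I am confident in the comparison for the choice it has to support, and I would adopt the brighter reporter and leave the tracing stock as it is.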